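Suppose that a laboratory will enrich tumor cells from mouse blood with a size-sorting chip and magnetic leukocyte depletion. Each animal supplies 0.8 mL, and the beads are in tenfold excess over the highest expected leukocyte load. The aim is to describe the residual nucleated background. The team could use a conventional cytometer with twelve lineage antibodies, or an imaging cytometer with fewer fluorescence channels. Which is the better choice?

Tumor-bearing mice often have high white counts that might swamp the beads, but the excess allows for that. The subtler issue is that admission to the product depends on size, while both depletion and identification need an outer membrane. Material that has lost that membrane but stayed large slips past each step, and twelve surface antibodies reveal no more about it than three.

The candidate here is the bare nucleus. In comparable human preparations it can make up around half of the background, easily exceeding erythroblasts. Mouse nuclei may sort differently, so this is grounds for a check. If they do come through, the conventional cytometer will record DNA-positive, lineage-negative events, which could be reported as an abundant unknown cell type.

The imaging instrument is the better choice, provided that one channel goes to fluorescent concanavalin A, a lectin that binds the nuclear envelope. First find a concentration and threshold that distinguish isolated mouse nuclei from intact blood cells, whose surfaces can also bind it. Use the other channels for DNA, tumor markers, leukocyte markers, CD41 and TER-119, the usual mouse substitute for glycophorin A staining. Among non-tumor events, score those positive for lectin and negative for all lineages as bare nuclei. Verify in brightfield that they have no cytoplasm, and report their number per milliliter and their share of background beside the three cellular classes.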